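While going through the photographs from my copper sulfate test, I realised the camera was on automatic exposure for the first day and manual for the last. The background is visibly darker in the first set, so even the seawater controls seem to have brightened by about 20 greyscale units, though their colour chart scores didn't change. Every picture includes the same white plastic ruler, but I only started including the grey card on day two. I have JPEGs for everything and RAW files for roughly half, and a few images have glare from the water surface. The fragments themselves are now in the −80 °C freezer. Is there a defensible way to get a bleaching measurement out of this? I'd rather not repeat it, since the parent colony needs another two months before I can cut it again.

Yes, probably. Use the ruler as your reference throughout, provided it isn't overexposed. Check that first, because pixels at or near 255 can't calibrate anything.

- Develop the RAW files as linear 16-bit TIFFs with fixed white balance and no automatic brightening. Convert the JPEGs from sRGB to linear values too.
- Divide the median tissue value by that of the same blank ruler patch. Don't just subtract 20, since exposure scales brightness.
- Mask glare with treatment labels hidden, dropping images by a preset rule, such as over a third of tissue obscured.
- Compare each fragment's change with the change in controls.

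JPEG correction is approximate, so check it against the matching RAW files, and confirm that the ruler-to-grey-card ratio stays steady from day two. If they agree and the controls' brightening disappears, use JPEGs throughout and report the correction and checks.

If the ruler is clipped or the checks fail, compare treatments with controls using only the final manual photographs. That is defensible with randomly allocated fragments, supported by your chart scores.

The frozen fragments also give you an independent measure in chlorophyll per unit area, plus symbiont counts if the cells are intact. Strip them cold in dim light and reserve aliquots for other assays. You shouldn't need to recut.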